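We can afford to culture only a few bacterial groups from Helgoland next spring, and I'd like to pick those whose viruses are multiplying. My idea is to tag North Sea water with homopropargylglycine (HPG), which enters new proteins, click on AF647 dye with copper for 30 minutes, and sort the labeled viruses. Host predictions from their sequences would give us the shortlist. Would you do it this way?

First make sure the sort sees your viruses. Thirty minutes suffices in Mediterranean coastal water but can hide them in Pacific coastal water, where six hours raises brightness and cuts background. Your water could go either way, and hidden viruses would mean overlooked hosts. React tagged and untagged concentrates for both durations, changing nothing else, and compare positive counts and separation from each matching control. Base the shortlist on six hours if it separates better and a small sort gives viral sequences. If the short reaction works at least as well, use that.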